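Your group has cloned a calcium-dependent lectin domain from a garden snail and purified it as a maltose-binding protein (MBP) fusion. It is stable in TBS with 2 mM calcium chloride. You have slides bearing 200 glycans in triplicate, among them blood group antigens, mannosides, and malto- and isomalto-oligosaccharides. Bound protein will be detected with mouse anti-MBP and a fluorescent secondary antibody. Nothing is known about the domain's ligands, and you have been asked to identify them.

**1. What must be added to the buffer, and why?**

Add maltotriose to occupy MBP, which otherwise binds the malto-oligosaccharides and sometimes the isomalto series. Maltose seems sufficient, since 10 mM is about 10,000 times its Kd of 1 µM. However, printed maltotriose and longer chains bind the tag more tightly, and clustering probably adds avidity. Their signals can survive and pass for lectin specificity. A competitor weakens single-site affinity by 1 + [competitor]/Kd, so maltotriose, with a Kd near 0.16 µM, is about six times as effective.

**2. What are the steps at the bench?**

- Prepare TBS at pH 7.4 with 0.1% BSA, 2 mM calcium chloride and **10 mM maltotriose**.
- Hold the fusion in this buffer for 15 minutes. Precomplexing it with the antibodies can strengthen weak signals.
- Incubate it on the slide for your normal binding time. If antibodies go on separately, give them 10 mM maltotriose too.
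- Wash twice in calcium-containing TBS with 0.01% Tween-20 and once without detergent, including **1 mM maltotriose each time**.
- Spin dry and scan.
- In parallel, run MBP alone with and without maltotriose, matching the fusion's molarity and detection.

**3. How do you decide which signals to believe?**

Start with the controls. Maltodextrins should be bright with unblocked MBP and blank with blocked MBP, and the longer chains deserve the closest look. Confirm that the antibody recognizes ligand-bound MBP, since failed detection would also give blanks. If tag signals remain, increase maltotriose in the washes or lower the protein concentration. These checks matter because the evidence is thin, particularly for the washes, and TBS and sequential detection are untested.

Accept glycans that are positive in all three spots and negative in the blocked control. Leave α-glucan specificity open, because maltotriose may inhibit the snail domain too. Settling it requires another tag or tag removal, and incomplete cleavage can cost considerable yield.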